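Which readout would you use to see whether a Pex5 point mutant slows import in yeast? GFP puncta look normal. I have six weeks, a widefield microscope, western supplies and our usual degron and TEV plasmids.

I would use your TEV plasmids to make import compete with cytosolic cleavage, then read it by microscopy. Puncta show accumulated protein and can look normal despite much slower import, whereas this assay reports how long cargo waits outside. A western can miss even a large difference, probably because TEV rides into peroxisomes on its substrate and keeps cutting.

Build a reporter with an N-terminal RFP, a TEV site and GFP-PTS1, and integrate it under a modest promoter. Only cleavage before import strands RFP in the cytosol. Compare wild type, your mutant and a pex5 deletion without TEV and at three or four levels spanning about a hundredfold. Choose one where wild type has measurable punctate and cytosolic RFP. In log-phase cells, locate peroxisomes with GFP and measure the background-corrected ratio of peroxisomal to cytosolic RFP brightness. Slower import should lower it. Widefield blur compresses this ratio, so keep settings identical, deconvolve if possible and treat it as relative.

Allow two weeks for strains, one for titration and two for at least three independent transformants, leaving one spare. Build a weak PTS1 version at the same time, since it may expose a defect that a strong signal hides. Check Pex5 abundance by western too, as an unstable mutant would give the same result.

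If TEV gives a poor window, induce GFP-PTS1 from GAL1 for 30 to 60 minutes, add glucose, and image the loss of cytosolic signal every 15 minutes. A degron reporter that survives only when imported is better for screening many mutants, but lacks the TEV assay's internal ratio.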